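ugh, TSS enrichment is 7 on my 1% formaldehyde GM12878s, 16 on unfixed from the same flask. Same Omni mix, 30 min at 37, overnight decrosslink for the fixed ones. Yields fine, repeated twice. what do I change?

Tagment the fixed cells at 55 °C for 30 minutes, in the same Omni mix, in a thermocycler without shaking. The hotter reaction favours promoters in 1% fixed nuclei, so expect to close roughly half the gap. Keep unfixed cells at 37 °C, since heat lowers their score. You'll get more mitochondrial reads and slightly less enhancer coverage, so 37 °C may still suit you if cost or enhancers matter more.

If that isn't enough, I'd address these:

- The fix is too strong, as 1% is heavy for ATAC. If you can, cut it to 0.1% for 5 minutes at room temperature. Use fresh methanol-free formaldehyde on PBS-washed cells, quench with 125 mM glycine for 5 minutes, and wash twice in cold PBS. Time it tightly, since crosslinking can continue while tubes wait to be spun.
- The fixed cells aren't lysing properly. They resist the usual 3 minute Omni lysis, so check with trypan blue and try 5 to 10 minutes. You can also isolate nuclei first and fix those.
- The buffer doesn't suit fixed chromatin. Compare Omni with a Tris-acetate, potassium acetate, magnesium acetate and DMF buffer of the sort used in SHARE-seq. I'm less sure of the gain here, and it changes the accessibility profile.

I'd leave the decrosslinking alone, as poor reversal mainly costs yield and yours is fine. Don't expect extra Tn5 to help much.

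For the next run, split one flask into unfixed, 0.1%, 0.3% and 1%, all fixed for the same time and tagmented at 37 °C. Add two more 1% tubes, one at 55 °C and one with longer lysis. Use 50,000 cells each and put an extra unfixed sample through the overnight reversal to check that handling. Two million read pairs per library is enough to rank them. Compare TSS enrichment and mitochondrial fraction as well as FRiP, which alone can hide the temperature gain, then keep one temperature for the study. If the score tracks dose, take the lightest fix that survives your workflow. If longer lysis rescues 1%, access was the problem. Lightly fixed cells can pellet poorly, so use low-bind tubes and 0.1% BSA in the washes.

If you're only fixing for storage, slow-freeze live cells in 10% DMSO instead, which usually gives close to fresh quality.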